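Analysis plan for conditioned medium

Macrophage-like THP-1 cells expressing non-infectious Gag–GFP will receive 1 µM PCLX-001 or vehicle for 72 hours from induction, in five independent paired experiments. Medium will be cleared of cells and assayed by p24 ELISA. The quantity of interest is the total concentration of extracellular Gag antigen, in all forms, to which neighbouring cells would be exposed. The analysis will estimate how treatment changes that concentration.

ELISA on whole supernatant will be the primary measurement. This assay misleads when it stands in for particle release, since PCLX-001 raises supernatant p24 in this line while particles become undetectable. A question about budding would therefore call for pelleting through sucrose and blotting for Gag. Our endpoint is total extracellular antigen, to which soluble and particle-associated Gag both properly contribute. Pelleting would discard part of what we intend to measure.

Samples will be treated with the kit's lysis reagent and assayed in duplicate, with both members of each pair on one plate. Standards and blanks will be prepared in matching culture medium. Samples above the standard range will be diluted and repeated, and all concentrations will be corrected for dilution.

Duplicate wells will be averaged, and the logarithm of the treated-to-vehicle ratio will be calculated for each experiment. The mean log ratio and its 95% confidence interval will be back-transformed to a fold change. We will report this as the effect of treatment on total extracellular p24, with no fractionation step.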